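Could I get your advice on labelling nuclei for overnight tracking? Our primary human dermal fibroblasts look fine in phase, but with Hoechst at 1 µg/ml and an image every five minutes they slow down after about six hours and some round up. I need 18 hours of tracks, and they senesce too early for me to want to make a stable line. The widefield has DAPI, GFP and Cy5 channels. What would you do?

I'd switch to SiR-DNA in the Cy5 channel. Your timing fits Hoechst phototoxicity from repeated UV excitation, and far-red light is much gentler.

1. Stain with 250 to 500 nM for one to two hours and leave the dye in during imaging. Use the lowest trackable concentration, since SiR-DNA can also cause DNA damage responses. Skip the optional verapamil, which could affect migration.
2. Use low intensity, 2 × 2 binning and exposures around 100 to 200 ms. Ten-minute intervals are usually enough for fibroblasts. Keep DAPI off and focus in phase.
3. Run one overnight pilot with unstained cells in phase, stained cells in phase, and stained cells with Cy5 imaging. Compare speeds over the first and last three hours. Slowing only with Cy5 means too much light, in both stained wells means too much dye, and everywhere points to temperature, CO2 or evaporation.

SPY650-DNA is a good alternative if staining is weak. If both dyes disturb the cells, CellLight Nucleus-GFP gives transient labelling after an overnight incubation, though only some cells will express it. Sparse fibroblasts can also be tracked directly in phase with Cellpose and TrackMate.

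If you need to image before new dye arrives, try Hoechst at 20 to 50 ng/ml, with minimal exposure every 15 minutes and phase images in between.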